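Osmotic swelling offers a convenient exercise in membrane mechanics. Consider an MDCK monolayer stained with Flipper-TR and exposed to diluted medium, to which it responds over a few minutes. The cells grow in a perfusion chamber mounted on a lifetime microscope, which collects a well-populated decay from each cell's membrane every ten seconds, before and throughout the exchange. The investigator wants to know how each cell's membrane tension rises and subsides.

Analyze the live recording directly. Fixing prestained cells at set times is useful when a response would fade before it could be imaged, but this microscope already samples much faster than the cells recover. Fixation would also prevent following individuals.

For each cell and frame, fit two exponentials to the membrane decay and take the lifetime carrying most photons, usually the longer. Subtract that cell's mean before dilution and plot the difference against time. Read a rise and return as consistent with stretching and relaxation, remembering that lipid composition also affects lifetime.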